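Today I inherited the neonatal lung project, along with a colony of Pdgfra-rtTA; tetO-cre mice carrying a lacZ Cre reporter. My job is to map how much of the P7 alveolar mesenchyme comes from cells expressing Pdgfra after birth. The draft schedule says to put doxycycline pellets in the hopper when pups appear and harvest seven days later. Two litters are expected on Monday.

A quick run of that schedule would probably make the lineage look too small. Pups cannot eat pellets, and milk is thought to pass on too little drug, so I could mistake uninduced cells for unrelated ones.

I will therefore dose the pups myself on P0, with one intraperitoneal injection of doxycycline at 100 mg/kg. A 10 mg/mL stock in sterile saline works out to 15 µL for a 1.5 g pup. I need a balance and 30-gauge needles, and I must look for leaks. The mothers stay on plain food until delivery, then get the 625 mg/kg pellets through P7, making this a week-long labeling window.

My first count will be the proportion of PDGFRα-positive cells expressing the reporter, with undosed mice of the same genotype showing background. Finding SM22α in most labeled cells would tell me about fate only. Poor coverage would send me back to my technique, then to a repeat-dose pilot. Since the shortfall with pellets alone is thinly documented, I will measure it in a later litter.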